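Blocking NF-κB in cultured T cells lowers HTLV-1 Tax protein, even when Tax has an NF-κB-independent promoter and its mRNA changes little. A host gene could therefore lose its induction simply because less Tax remains. The IKK2 inhibitor ACHP, dominant-negative IκBα and NF-κB-defective Tax mutants such as M22 all leave less Tax protein, so their agreement alone cannot place NF-κB between Tax and the gene.

NF-κB activity stabilizes Tax, and blocking the pathway speeds its decay. How much of the loss this explains is unknown, and reduced synthesis may also contribute. Either way, measure the protein.

Results differ between labs, so check your own cells before attributing lost induction to NF-κB. Blot Tax within the linear range, with a loading control, using the same cultures and harvest as for the target RNA. Compare with vehicle, empty vector or wild-type Tax in three independent experiments, confirming blockade and viability. If Tax is clearly detectable and unchanged, interpret the experiment as usual. If it is reproducibly lower, control for that loss. The blot cannot show why Tax fell or whether that affected your gene.

The first thing to try is comparing induction at matched Tax protein. Titrate the wild-type plasmid downward in uninhibited cells, keeping total DNA constant, and plot target induction against measured Tax. Confirm that similar fractions of cells express Tax, because blots show only averages. If your inhibited or mutant sample lies on the curve, Tax loss could explain the result. A sample well below it supports an additional role for NF-κB, but does not exclude cell stress, off-target drug effects or other mutant defects. The comparison is uninformative if matched Tax barely induces the gene.

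Tax loss and faster decay are established in transfected Jurkat cells. About two days of ACHP lowers Tax there and in Tax-immortalized Tesi cells, where its mRNA also falls. Other inhibitors, shorter treatments, and infected or primary cells need the same check. Mutants that are scarce in T cells can still activate a CREB reporter and express almost normally in 293T cells, so neither result replaces your blot.

Matching is unnecessary if the gene stays fully induced despite confirmed blockade, or if you are asking only whether a drug lowers its expression. Otherwise, when Tax and induction both fall, compare at matched Tax, or report that the result could reflect less NF-κB signaling, less Tax or both.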